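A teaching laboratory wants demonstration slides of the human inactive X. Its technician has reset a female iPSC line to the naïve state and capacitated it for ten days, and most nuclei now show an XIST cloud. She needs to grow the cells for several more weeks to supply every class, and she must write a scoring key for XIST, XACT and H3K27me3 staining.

**Which medium should she grow them in?**

She should use E8. XAF (XAV939, Activin A and FGF2) continues the Wnt inhibition of capacitation, yet X inactivation erodes faster in it, and XIST can vanish within about seven weeks.

**What should her key count as eroded?**

It should require loss of both the XIST cloud and the H3K27me3 domain. Biallelic XACT alone is insufficient, because a newly inactivated X can still express it.

**Can she assume E8 will work?**

No. Evidence is thin and protection is temporary, so she should fix cells early and check them against baseline slides.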